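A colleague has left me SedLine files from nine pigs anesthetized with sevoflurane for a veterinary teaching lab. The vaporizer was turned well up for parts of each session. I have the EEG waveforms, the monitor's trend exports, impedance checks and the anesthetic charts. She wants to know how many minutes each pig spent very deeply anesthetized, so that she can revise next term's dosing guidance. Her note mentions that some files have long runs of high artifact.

The natural first move is to delete those runs and count what remains. I could lose exactly the minutes she wants that way. In dogs, SedLine sometimes marks heavily suppressed EEG as artifact without any movement. The evidence is slight, varies by drug and may not carry over to pigs, so I need to test it in these files.

For each pig, I'll line up the waveform with artifact, suppression ratio and muscle activity. Near-flat EEG with quiet muscles and sound impedance will count as probable suppression, which I'll check against charted dose and blood pressure. Strong muscle activity would suggest movement, and bad impedance an electrode problem. If the flags fade as continuous EEG resumes, with nobody touching the leads, that supports suppression as their source.

Unflagged periods need reading too, since they may be just as suppressed. I'll work out 100 × suppressed time / total time for each minute, compare it with the monitor's figure, and count minutes above a threshold we agree beforehand. She will get totals with and without exclusions, plus the time excluded.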